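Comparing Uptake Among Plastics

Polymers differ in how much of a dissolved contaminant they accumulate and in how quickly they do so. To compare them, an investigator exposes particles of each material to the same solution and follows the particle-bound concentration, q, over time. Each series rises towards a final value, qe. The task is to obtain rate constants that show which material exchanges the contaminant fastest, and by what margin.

The early part of such a curve needs special treatment. For minutes to hours, while diffusion layers are being established within the particles, the flux exceeds its steady-state value. This transient may deliver half the load. The conventional expression q = qe[1 − exp(−kt)] can follow the points closely yet exaggerate k by as much as an order of magnitude. The error varies with the material, so ratios do not cancel it and comparisons may be inverted.

Begin by sampling frequently from the first minutes to the plateau, without which k and qe may be indeterminate. Work within the linear isotherm range and remove less than 10% of the solute. Saturation or heavier depletion requires different equations.

Then fit q = qe − (qe − q0)exp(−kt) with an adjustable q0. Exclude the origin, since q0 stands for rapid early uptake and a point at (0,0) drags it back towards zero.

Use those estimates to start a fit of the full model, integrated numerically from q(0) = 0:

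dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)]

Constrain all four parameters to be positive. Try several relaxation times τ, setting the initial rate r0 near q0/τ.

Judge the fits by their errors, early residuals and sensitivity to starting values. Favour the full model when it reliably eliminates patterned residuals, and the adjustable intercept when the transient finished before sampling began. The conventional expression is adequate if q0 is negligible and the constants agree. Otherwise, quote the range.

Finally, calculate K = qe/Cw, with uptake and water concentration Cw both per unit mass, and the uptake constant ku = K·k. Compare these separately from τ and from k, which describes release and late equilibration. For spheres of radius a limited by internal diffusion, the layer thickness δ = akτ/3 should be much smaller than a. Check the diffusion coefficient D = δ²/τ against independent values, because the model is only lightly validated and extra parameters improve a fit regardless of mechanism.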